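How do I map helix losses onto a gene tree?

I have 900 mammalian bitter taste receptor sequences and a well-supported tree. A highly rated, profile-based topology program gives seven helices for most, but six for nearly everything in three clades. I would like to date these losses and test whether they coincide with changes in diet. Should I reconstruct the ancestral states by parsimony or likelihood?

Verify the counts before doing either. Relatives share features that trip a predictor, so repeated errors can look exactly like inherited losses. High general ratings and profiles offer no guarantee within a family.

Score several different predictors on well-characterized receptors in your own pipeline, covering those clades where possible. Don't borrow a ranking, since findings differ between labs even for GPCRs. Then take counts from curated annotation or a consensus constrained by close homologs' experimental topology, and inspect the alignment at each supposedly missing helix. Reconstruct only the losses that survive.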